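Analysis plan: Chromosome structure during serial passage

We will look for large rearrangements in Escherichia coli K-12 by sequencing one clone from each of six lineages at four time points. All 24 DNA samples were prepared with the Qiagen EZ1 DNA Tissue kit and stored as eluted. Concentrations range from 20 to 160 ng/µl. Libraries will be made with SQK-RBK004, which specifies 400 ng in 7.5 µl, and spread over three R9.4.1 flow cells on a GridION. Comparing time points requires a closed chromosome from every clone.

Limit every untreated extract to 2 µl per reaction, and add 5.5 µl of nuclease-free water. Larger amounts of EZ1 elution buffer reportedly interfere with rapid library preparation, perhaps because it contains sodium azide. Pipetting towards 400 ng would put all our samples over that limit, with the weakest extracts contributing the most buffer. Good concentration and fragment length readings would give no warning.

Next, record each input as 2 µl multiplied by the concentration. Samples providing around 125 ng or more, meaning about 63 ng/µl and upwards, will be barcoded directly, since this much DNA can yield a closed chromosome. That mass is not a known minimum, so samples just beneath it will also proceed.

Transfer samples that fall well short into water. Our 20 ng/µl extract, for example, would provide only 40 ng. Bind the DNA to 1× AMPure beads, mix by flicking, wash and elute in about 20 µl of water. Measure it again, take the smaller of 7.5 µl and 400 divided by the new concentration, and bring the volume to 7.5 µl. The remaining samples will not be cleaned, as the extra handling has no established sequencing benefit. A low A260/230 is expected from this buffer and will not trigger cleanup.

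Include a local check, because support for the volume limit is thin. Under spare barcodes, run one extract at 1, 2 and 5 µl alongside a bead-cleaned portion, and compare read yields.

After sequencing, tabulate coverage and read lengths by barcode, aiming for 50× or better. Flag coverage under about 30×, mean length under 2 kb or read N50 under 3.2 kb, where closure becomes less likely. If good DNA produces few reads, examine buffer carryover before raising the input.

Finally, assemble with Flye and pass any open chromosome to a second assembler. Repeats can still prevent closure, so an assembly break alone will not count as a rearrangement.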